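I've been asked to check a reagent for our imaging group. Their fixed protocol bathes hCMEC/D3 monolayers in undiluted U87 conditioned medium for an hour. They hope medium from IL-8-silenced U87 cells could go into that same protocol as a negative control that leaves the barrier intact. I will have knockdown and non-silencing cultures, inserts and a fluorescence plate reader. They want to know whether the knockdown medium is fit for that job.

My first thought is that U87 medium is very potent, and at full strength it may conceal the effect of a good IL-8 knockdown. That matters when someone wants to know whether IL-8 contributes and is about to take equal responses as a no. For that question I would compare the media both neat and at 1:20.

But this group's protocol uses undiluted medium, and they need to know whether silencing makes that very liquid inactive. If it still opens the barrier, it fails as a negative control, whatever the reason. A lovely difference at 1:20 would not change that. So the straightforward undiluted comparison is the right experiment.

First I'll match producer cell numbers across the cultures and condition serum-free medium for the same length of time. I'll use several independent siRNAs and confirm IL-8 depletion by ELISA, so that I'm judging properly made batches.

Next I'll starve confluent hCMEC/D3 monolayers and give replicate inserts undiluted knockdown medium, undiluted non-silencing medium or fresh serum-free medium. I'll add 40 kDa FITC-dextran at 1 mg/mL to the upper chamber and read the lower chamber at 1 hour, which matches their exposure. I'll repeat this with independently prepared batches.

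The non-silencing medium will show how much leak the usual stimulus causes. The deciding comparison is knockdown medium against the serum-free baseline, because being somewhat weaker than the usual stimulus isn't enough for a negative control. I'll agree with the group beforehand how close to baseline it must come.

If the non-silencing medium opens the barrier and the knockdown medium stays within that margin, I'll approve it. If the knockdown medium leaks beyond the margin, I'll report that IL-8 silencing does not disable full-strength medium, and tell them to use serum-free medium as their negative control.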